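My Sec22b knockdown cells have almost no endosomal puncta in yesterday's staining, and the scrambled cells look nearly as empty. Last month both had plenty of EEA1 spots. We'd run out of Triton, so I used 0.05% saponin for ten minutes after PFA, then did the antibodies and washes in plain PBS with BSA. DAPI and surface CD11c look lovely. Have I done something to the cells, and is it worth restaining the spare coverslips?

Your cells are probably fine, and yes, restain the spares. Saponin permeabilisation is reversible, so leaving it out of the later steps probably kept the antibodies from reaching EEA1. DAPI and surface CD11c don't need it, which explains why they look good.

Permeabilise and block for 30 minutes in PBS with 1% BSA and 0.1% saponin, then keep saponin in both antibody incubations and every wash until a final PBS rinse. Alternatively, borrow some Triton and repeat last month's protocol.

Try one scrambled coverslip first, ideally alongside a Triton-treated one. If both stay empty, check the EEA1 antibody and secondary. Yesterday's coverslips may also be worth restaining if they aren't in hard-set mountant.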